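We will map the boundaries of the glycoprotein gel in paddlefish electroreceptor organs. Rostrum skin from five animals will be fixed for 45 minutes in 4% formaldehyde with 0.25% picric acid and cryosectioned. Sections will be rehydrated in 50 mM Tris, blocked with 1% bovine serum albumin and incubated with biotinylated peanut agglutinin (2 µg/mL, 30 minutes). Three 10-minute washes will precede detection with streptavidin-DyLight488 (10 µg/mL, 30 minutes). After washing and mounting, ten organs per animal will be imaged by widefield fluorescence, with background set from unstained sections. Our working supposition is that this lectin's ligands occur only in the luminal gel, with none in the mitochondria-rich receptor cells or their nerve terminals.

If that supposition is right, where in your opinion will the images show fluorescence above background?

The detail that stands out is the use of streptavidin on mitochondria-rich cells without a biotin block. Mitochondrial carboxylases carry covalently attached biotin, which survives brief formaldehyde fixation and becomes accessible in cryosections. Streptavidin will bind it whether or not lectin is present, and neither albumin nor washing will prevent that. Leftover aldehydes are much less of a concern, since fixation is short, there is no glutaraldehyde, and Tris and albumin supply competing amines.

The biotin matters because of where it lies. The receptor cells border the lumen, with their nerve terminals just beneath, so the unwanted signal would adjoin the very boundary you intend to map. Unstained sections measure only autofluorescence and will not account for it.

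Even if your supposition is right, I would therefore expect fluorescence above background in the luminal gel and very probably also in the receptor cells and nerve terminals, where it should look granular and cytoplasmic. Its relative brightness cannot be predicted, but widefield blur could merge it with the gel signal, making the gel seem to extend into the epithelium or the cells seem to contain the ligand.

Apply unlabelled streptavidin and then free biotin before the lectin, and set background from sections given everything except the lectin. Alternatively, use directly labelled peanut agglutinin. With either approach, galactose competition will check that the remaining signal reflects sugar binding.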